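Dear colleague,

We measure a culture's cloudiness to learn whether it is growing. But bacteria in brown liquor from treated wood can fade that liquor as they multiply. Compared with sterile medium, a growing culture may then seem to stand still.

Similarly, ultraviolet absorbance is used to estimate dipicolinic acid released from boiled spores. Unidentified substances can make a nearly empty mutant look normal against buffer. Both blanks miss an optical contribution from the biology, which brings me to your plan.

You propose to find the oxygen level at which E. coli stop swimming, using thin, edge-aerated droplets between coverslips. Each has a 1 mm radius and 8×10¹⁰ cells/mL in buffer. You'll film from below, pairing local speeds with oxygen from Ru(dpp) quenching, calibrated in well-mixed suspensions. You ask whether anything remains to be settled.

Your suspensions miss something too. Cells that run out of oxygen stop and fall to the glass, where they obscure the dye. Dimming registers as oxygen, so you would conclude that swimming fails while a good supply remains.

Unlike the liquor's colour, this layer can't simply be measured separately and subtracted. Please locate the dense core by bright-field in every frame, and confirm its immobility at high magnification. Call it inferred anoxic, and keep it out of your fit, since that label rests partly on motility. Convert intensity only in the motile shell, and estimate your threshold from how speed declines there towards the core.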